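Watch a protease cleave a smaller fraction of plasma protein as the loading rises, and you might hastily blame the protein itself. Yet dialyse the plasma and the trend disappears. Small dissolved substances, possibly salts, were holding the digestion back.

Now take oxidised glutathione, measured in blood with an enzyme. After a cleanup with dichloromethane, samples read low against untreated standards, probably because some solvent stays dissolved and slows that enzyme. In both assays, the fault travels in with the material being measured.

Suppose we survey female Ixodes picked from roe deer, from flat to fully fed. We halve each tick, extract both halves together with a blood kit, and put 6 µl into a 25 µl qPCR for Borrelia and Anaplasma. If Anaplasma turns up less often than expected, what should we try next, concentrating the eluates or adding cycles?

Both suggestions assume too little target, although a substantial dose of extract is entering a delicate reaction. Wherever that happens, its other ingredients may be the limit. Our eluate stands where the plasma stood, so concentrating it could hide still more infections.

Try less. Diluting the plasma only eases its suppression, but here a smaller dose of extract may be enough to restore the signal.

Ticks from hosts can inhibit qPCR at any feeding stage, despite purification. Expect outright failures rather than late curves, and don't let a Borrelia signal vouch for Anaplasma. Laboratories disagree about this effect, so look for it directly. Take 40–50 negatives across feeding stages, spike both targets, and count each target's failures at 2, 5 and 10 µl. Choose a volume with none, usually 2 µl, and repeat every negative in duplicate.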